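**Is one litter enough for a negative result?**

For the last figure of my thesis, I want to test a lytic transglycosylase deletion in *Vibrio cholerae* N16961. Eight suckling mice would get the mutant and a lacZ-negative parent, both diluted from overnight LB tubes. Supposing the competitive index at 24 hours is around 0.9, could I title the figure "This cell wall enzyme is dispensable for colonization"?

**Best answer:** That would support your title only for stationary-phase dosing. In this strain and host, an envelope mutant that looks nearly fit from overnight culture can be outcompeted roughly 50-fold when dosed while growing.

Keep your overnight group and add another. Catch both strains at OD600 0.2 to 0.3, dilute 1:100 in LB and mix equally. Normalize each group's output ratios to its own input, then compare by Mann-Whitney U test. A clearly lower index from growing cells reveals a hidden defect. Put both groups in the figure, and write "dispensable" only if both sit near 1.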